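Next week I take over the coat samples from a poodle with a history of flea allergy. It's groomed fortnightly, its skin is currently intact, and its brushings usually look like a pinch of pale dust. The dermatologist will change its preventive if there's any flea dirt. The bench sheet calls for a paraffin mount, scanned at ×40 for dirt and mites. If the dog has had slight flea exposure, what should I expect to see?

The decision hangs on perhaps one or two particles, and the procedure relies on my recognising them where they lie. Anything that scarce is probably easy to lose among the surrounding bits, however good the optics, unless it's made to leave a mark bigger than itself.

Here the surrounding bits are skin scale, and paraffin won't make the blood in flea dirt run. So I might see a dark red comma, but I could quite easily see nothing, and the dermatologist would keep a preventive that she'd otherwise change. The pale look of the dust is no reassurance, since unaided inspection misses dirt as well.

The evidence is limited, but at these levels in dogs, wet paper yields more positives than the microscope. I'll amend the sheet so that the hair comes out and the debris is halved before I open the paraffin. Half will sit on white blotting paper with three drops of water, drying for ten minutes while I scan the remainder. Then I'll flick the back of the paper and check for reddish halos. If only the paper is positive I'll look for fresh scratches, and otherwise I'll simply report dirt as present whenever either half shows it.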